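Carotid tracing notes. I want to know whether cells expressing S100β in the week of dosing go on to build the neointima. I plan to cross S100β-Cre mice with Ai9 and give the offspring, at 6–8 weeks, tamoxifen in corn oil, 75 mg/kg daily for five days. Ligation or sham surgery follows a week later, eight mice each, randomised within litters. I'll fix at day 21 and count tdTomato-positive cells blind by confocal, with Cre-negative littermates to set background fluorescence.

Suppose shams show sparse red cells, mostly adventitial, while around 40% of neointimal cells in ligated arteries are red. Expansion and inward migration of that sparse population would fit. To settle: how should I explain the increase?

Let's follow the red signal from its source. The S100β promoter makes Cre, Cre removes the Ai9 stop cassette, and that cell and its descendants stay red. Where does tamoxifen enter? As written, it doesn't. S100β-Cre is constitutive, so labelling can happen at any time from embryonic development to harvest. Tamoxifen-independent leak would be a smaller question for CreERT2, but here there is no drug gate at all.

Next we injure the artery. Any medial or other cell that switches on S100β during those 21 days can turn red and then multiply in the lesion. That could readily supply much of the 40% without any adventitial cell moving. Shams lack this stimulus, and Cre-negative littermates only measure background, so our final count merges old labels with new ones.

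We therefore cannot attribute the increase to expansion and migration, or to cells expressing S100β during dosing. It shows only that these cells or their ancestors expressed the driver at some time, and injury-induced expression is a strong alternative. We should use S100β-CreERT2, allow roughly three to four weeks of washout, map the label before surgery, and include ligated, oil-only Cre-positive mice to measure leak.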